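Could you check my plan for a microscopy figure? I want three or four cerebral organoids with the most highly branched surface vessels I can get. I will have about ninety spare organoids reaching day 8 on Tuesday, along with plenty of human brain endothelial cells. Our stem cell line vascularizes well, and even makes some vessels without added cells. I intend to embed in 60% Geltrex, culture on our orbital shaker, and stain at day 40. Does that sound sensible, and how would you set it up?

Yes, use 60%. Soft gel becomes a problem when someone picks it from an endothelial-only plate assay and then needs most of a batch to survive. Those cells barely connect by themselves in 80% Geltrex, although organoids embedded with them at 80% do develop surface networks, and 60% droplets break easily during collection and shaking. That is why I normally suggest 80%.

You, however, need only three or four out of ninety. Some will come through, and losing the others costs you little. In a line like yours, 60% generally gives more branched networks, which is exactly what the figure calls for.

1. On day 8, keep the Geltrex and cell suspension cold. For each organoid, mix 15 µL of Geltrex with 10 µL of suspension containing 50,000 endothelial cells. This makes a 25 µL droplet at 60%.
2. Place one organoid in each droplet and let the gel set for 30 minutes at 37°C. Embed generously, since you have the material.
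3. Collect the droplets gently, using a wide opening so that you do not squeeze them. Expect breakages at this step.
4. Feed with one part endothelial medium to seven parts organoid medium, supplemented with 50 ng/mL VEGF.
5. Start shaking at about 85 rpm on day 11 and continue to day 40. Remove broken droplets when you change the medium. The droplets will shrink during culture, which is normal and is no reason to discard them.
6. On day 40, fix the survivors and stain for CD31. Survey their surfaces at low magnification, then take detailed stacks of the most branched ones.
7. In the legend, describe these as selected examples, and call the vessels CD31-positive networks, since your line can contribute endothelium of its own.

Go ahead on Tuesday with the whole batch at 60%.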